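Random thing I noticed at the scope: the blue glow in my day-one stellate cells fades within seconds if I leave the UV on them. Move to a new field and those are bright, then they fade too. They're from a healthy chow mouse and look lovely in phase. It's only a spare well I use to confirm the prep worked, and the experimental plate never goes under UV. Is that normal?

Yes, that's completely normal. The blue glow is vitamin A, stored as retinyl esters in the lipid droplets, and UV bleaches it within seconds. Each new field starts bright because it hasn't been illuminated yet. That rapid fading is a classic identifying feature of stellate cells, so together with their appearance in phase, it says your prep worked. Your experimental plate is unaffected, and you can carry on as planned.

If you ever want a picture or a purity estimate, focus on a fresh field in phase and capture the UV image as soon as you open the shutter. Expect the starting glow to weaken over the next week on plastic too, as the cells activate and lose their vitamin A.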